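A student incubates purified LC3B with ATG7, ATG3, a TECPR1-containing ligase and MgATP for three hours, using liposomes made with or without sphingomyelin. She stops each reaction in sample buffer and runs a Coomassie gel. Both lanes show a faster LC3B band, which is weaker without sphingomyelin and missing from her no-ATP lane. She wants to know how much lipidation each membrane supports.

**1. Does the weaker band prove that lipidation occurs without sphingomyelin?**

No. ATG7 uses ATP to AMPylate LC3B, and this soluble intermediate can run with lipidated LC3B-II. The band could contain no lipidated protein at all. Omitting ATP removes both species, so that lane cannot distinguish them.

**2. How should she measure lipidation?**

She should repeat the reactions and pellet the liposomes before adding detergent, at about 180,000 × g for 30 minutes. She then removes all the supernatant promptly, brings both fractions to the same volume and loads equal volumes. Percent lipidated is 100 × fast pellet band / all LC3B bands in both fractions. The fast supernatant band counts only in the denominator.

**3. Which controls make the comparison trustworthy?**

The most useful omits ATG3, preserving membranes and AMPylation while preventing conjugation. Any fast band should then stay in the supernatant. Its pellet, along with a no-liposome pellet, shows background sticking. A fluorescent lipid tracer should confirm that both compositions sediment well, since liposomes left in suspension would make lipidation look too low.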